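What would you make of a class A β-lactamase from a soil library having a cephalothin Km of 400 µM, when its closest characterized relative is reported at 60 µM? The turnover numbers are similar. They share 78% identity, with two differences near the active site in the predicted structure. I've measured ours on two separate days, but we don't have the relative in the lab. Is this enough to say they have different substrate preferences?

Not yet. It suggests roughly sevenfold lower catalytic efficiency on cephalothin, which is plausible at 78% identity, but preference means comparing substrates, and you have one substrate measured in two labs. Buffer, ionic strength and temperature can shift Km severalfold on their own.

I'd do the following:

- Repeat your measurement under the paper's exact conditions, including buffer concentration and salt, ideally with a second prep. If it also reports TEM-1 or another enzyme you have, run that as a link between the labs. Phosphate competitively inhibits some class A enzymes, such as KPC-2, raising Km with little change in turnover, but barely affects TEM-1. Yours may or may not be sensitive, so if you use phosphate, compare 10 and 100 mM with ionic strength matched using NaCl.
- Check that your curve approaches saturation. A Km of 400 µM calls for points up to about 2 mM, which needs short-path cuvettes to keep the absorbance in range.
- Measure kcat/Km for a small panel, such as benzylpenicillin, ampicillin, cephalothin and cefotaxime. Compare each enzyme's values relative to benzylpenicillin, which cancels errors in active enzyme concentration. A uniform drop means a less efficient enzyme or an inhibitory buffer, while a selective drop supports a different preference.
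- Request the relative's plasmid or have the gene synthesized, then assay both side by side. This is the most convincing test.

If the difference survives, swap the two active-site residues singly and together, bearing in mind that around 60 other positions also differ. For now, you can write that your enzyme has a higher cephalothin Km under your conditions than that reported for its relative, with similar turnover.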